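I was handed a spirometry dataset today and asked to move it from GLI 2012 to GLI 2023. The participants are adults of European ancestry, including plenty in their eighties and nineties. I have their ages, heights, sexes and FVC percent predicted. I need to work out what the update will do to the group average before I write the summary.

These percentages depend on reference volunteers whose ancestry mix varies with age. One fixed weight per group leaves that variation in, so a refitted curve can absorb it and escape the earlier curves' range. That probably explains, without proving, why GLI 2023 FVC tops even the 2012 European prediction beyond about 78 in women and 91 in men of average height. My participants past those ages should lose points, so I can't assume a general gain. I'll compute both predictions per person, multiply each score by old prediction / new prediction, and inspect changes by age and sex before averaging.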